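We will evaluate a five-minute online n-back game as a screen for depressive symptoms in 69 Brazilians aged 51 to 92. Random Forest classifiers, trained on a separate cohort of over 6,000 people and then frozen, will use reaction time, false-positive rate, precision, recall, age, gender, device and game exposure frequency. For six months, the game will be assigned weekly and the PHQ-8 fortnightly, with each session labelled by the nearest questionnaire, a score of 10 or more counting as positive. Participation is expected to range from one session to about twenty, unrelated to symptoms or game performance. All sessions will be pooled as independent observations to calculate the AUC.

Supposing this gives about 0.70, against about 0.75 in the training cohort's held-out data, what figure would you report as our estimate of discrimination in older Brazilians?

My first concern is that the sessions come from only 69 people, some counted twenty times and others once. Could that inflate the AUC? It could if the forest had learned to recognise these individuals, but it was trained on other people and frozen. It could also mislead if frequent players were systematically easier to classify, but participation is unrelated to symptoms and performance. Unequal weighting therefore adds noise with no expected direction. What pooling does distort is precision, because hundreds of correlated sessions carry much less information than hundreds of people.

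Next I ask what separates this sample from the training cohort besides nationality. Age range, devices and familiarity with the game may all differ, and I can't assume their effects cancel. A shift common to everyone's predicted score would upset a cutoff while leaving the ranking intact, whereas a narrower age range could remove some discrimination that age supplied in training. That might explain a drop of 0.05, but it is part of how the model really performs in this population, and the 0.70 already includes it.

So I would report an AUC of about 0.70 for identifying sessions with a PHQ-8 score of 10 or more, with no downward correction and no adjustment towards 0.75. I would get the confidence interval by bootstrapping whole participants. As a rough guess, it will extend 0.10 to 0.15 either side, depending on how many people ever score positive, so I would not claim that discrimination is demonstrably worse than in the training cohort.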